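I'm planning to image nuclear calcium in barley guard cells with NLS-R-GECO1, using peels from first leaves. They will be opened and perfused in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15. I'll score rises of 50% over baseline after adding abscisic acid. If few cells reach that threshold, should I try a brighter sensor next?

A threshold like yours depends as much on the starting level as on the peak, and your starting level comes from cells already under an intervention. Where that intervention nudges the readout the same way as the treatment, less change is left to detect. Think of a fungal strain engineered so that a gene can be shut down on demand. If the engineering has already half disabled it, the shutdown looks unimpressive.

Your opening buffer may be giving the nuclei a similar head start. That would raise baseline fluorescence and pull true responses below your cutoff, so responsive cells would be scored as silent. A brighter sensor would not cure it.

I would suspect the CaCl₂. At only 20 µM, it makes Arabidopsis guard cell nuclei fluctuate even with 50 mM KCl present. The evidence is narrow and doesn't cover barley, so run 45-minute vehicle-only recordings with and without it. If the suspicion is right, omission should flatten them. Then continue opening stomata in the complete buffer, but change to buffer without added CaCl₂ for a five-minute baseline. Keep the withdrawal brief before stimulating, and add the abscisic acid without restoring calcium.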